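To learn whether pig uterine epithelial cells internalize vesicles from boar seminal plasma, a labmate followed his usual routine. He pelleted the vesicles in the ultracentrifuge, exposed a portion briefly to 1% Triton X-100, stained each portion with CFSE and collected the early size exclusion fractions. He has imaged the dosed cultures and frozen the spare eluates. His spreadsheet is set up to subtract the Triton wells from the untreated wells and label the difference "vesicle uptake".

The subtraction assumes that the treated portion contains no vesicles, and nothing here has tested that. Such a portion can give nearly the full signal, with convincing puncta. If vesicles survived, he would subtract real uptake. If protein aggregates are responsible, the untreated images may also show much besides vesicles. Both are plausible because CFSE marks amines and the column selects only for size.

He should begin with the spare eluates. Particle counts and fluorescence will show how much remained after treatment, and electron microscopy will help show what it is. Bilayers indicate unfinished lysis, while fluorescent particles that lack them suggest aggregates and warrant a density gradient. He should confirm the findings on fresh material, since freezing can alter particles.

Next he should multiply the treatment volume in microliters by 10^11 and divide by the number of particles treated. This approximates detergent molecules per lipid for 100 nm vesicles in 1% Triton. A value of two or three may be marginal, and larger volumes and longer exposures are worth piloting.

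The repeat needs buffer, dye-only and identically processed collection-diluent controls. Low readings from these still say nothing about aggregates from the semen. Both arms should start with equal material and be dosed by equal eluate volume, beside a dilution series demonstrating that the imaging responds to a substantial loss.

He should then quantify area above a blank-derived threshold, leaving out large autofluorescent debris. The spreadsheet formula should become 100 × (treated − dye-only) / (untreated − dye-only), summarized with a confidence interval over independent preparations.

If little remains, the source is probably detergent-sensitive. If most remains, the column heading should be "cell-associated CFSE-labeled material", without concluding that uptake is absent. These are sensible precautions rather than validated solutions. They rest mainly on one tumor source in a variable assay, and seminal vesicles may respond differently.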